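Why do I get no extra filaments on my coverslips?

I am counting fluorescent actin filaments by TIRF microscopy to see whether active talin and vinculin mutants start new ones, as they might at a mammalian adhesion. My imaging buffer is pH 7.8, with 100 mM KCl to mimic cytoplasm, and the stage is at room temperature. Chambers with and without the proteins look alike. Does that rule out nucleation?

It does not, because cellular salt in a cool, alkaline chamber can hide nucleation whatever the readout. Ions screen the binding interactions, and you are missing the boost to assembly from body temperature and neutral pH.

Keep 100 mM KCl, heat both stage and objective until the chamber reaches 37 °C, and use buffer titrated to pH 7.0 while warm. Compare filaments per area with matched actin-only chambers at equal times. For a positive control, image another pair of chambers at 25 mM KCl, pH 7.8 and 20 °C. If neither condition shows stimulation, check protein quality and activation.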